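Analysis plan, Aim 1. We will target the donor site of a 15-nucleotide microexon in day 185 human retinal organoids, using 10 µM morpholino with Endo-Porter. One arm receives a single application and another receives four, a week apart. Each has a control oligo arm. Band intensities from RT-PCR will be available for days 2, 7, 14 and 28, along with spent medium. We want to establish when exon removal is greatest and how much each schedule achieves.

A verdict based on the first week would probably understate the oligo's activity and put its maximum far too early. We predict that both arms will climb throughout sampling and be highest on day 28, at around one third skipping for the single application and above one half for repeated treatment. Support for these figures is slim, so we will plot every harvest to test them.

The primary outcome is day 28 skipping, defined as 100 × skipped / (skipped + full-length). Comparisons will use controls of the same age, because inclusion shifts with development. Feeding dates will be reported to document exposure. Quantitative PCR for exon-containing and total transcript will check the gels.

If day 28 is highest, we will report that the peak was not located. Weak early values will not trigger any change of oligo or concentration. A shortfall at the end will prompt longer culture or further applications first, since toxicity is expected from roughly 25 µM. Lactate dehydrogenase in the spent medium will be used to assess tolerance.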